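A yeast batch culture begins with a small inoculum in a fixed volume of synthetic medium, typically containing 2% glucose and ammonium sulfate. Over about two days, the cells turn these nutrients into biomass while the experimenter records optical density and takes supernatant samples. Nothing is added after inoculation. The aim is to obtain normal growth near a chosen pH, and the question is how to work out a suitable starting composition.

Begin with the source of the drift. Assimilating an ammonium ion releases roughly one proton, so acid accumulates with biomass. Approximately,

pH fall = net acid released per liter ÷ buffer capacity.

Enlarging the denominator seems easiest, but buffers affect cells. At neutrality, citrate-phosphate brings a long lag at only about 35 mM, and concentrated Tris slows growth while holding pH poorly.

It is better to shrink the numerator. Urea is uncharged, and its assimilation does not release that proton. Used alone, it actually lets pH climb, and it can markedly slow Saccharomyces cerevisiae. Supplying both sources retains normal growth and sets the opposing drifts against each other. The remainder is small enough for a weak buffer. The amounts are empirical, because cells do not necessarily consume the sources in the proportion supplied.

First, combine 2.5 g/L urea and 2.5 g/L ammonium sulfate with 20 g/L glucose, the required supplements, and 1.7 g/L nitrogen base lacking amino acids and ammonium sulfate.

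Second, add buffer from the table.

| pH | Na₂HPO₄ (mM) | Citric acid (mM) |
|---|---|---|
| 4.6 | 9.4 | 5.3 |
| 5.6 | 11.6 | 4.2 |
| 6.5 (interpolated) | 14.2 | 2.9 |
| 7.0 | 16.5 | 1.8 |

Fivefold amounts give tighter control at pH 4.6–5.6, but avoid them near neutrality or in comparisons across pH values.

Third, trim the finished medium's pH with either buffer component and filter-sterilize it, as urea decomposes on heating.

Finally, run a pilot in the intended vessels against unbuffered ammonium medium, following lag, growth rate, final density, and initial, midpoint and final pH. Anticipate a decline of up to about half a unit, and cut the buffer if lag increases.

The evidence covers few strains and excludes higher sugar and sealed deep wells, so those need their own pilots. Where this much drift is unacceptable, use active pH control.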